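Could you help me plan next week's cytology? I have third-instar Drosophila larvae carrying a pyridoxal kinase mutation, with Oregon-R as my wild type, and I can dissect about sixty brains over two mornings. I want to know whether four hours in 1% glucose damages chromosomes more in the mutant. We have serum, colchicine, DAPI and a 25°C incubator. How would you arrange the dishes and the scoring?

Most people would give every dish the same colchicine pulse and assume equal arrest. However, glucose leaves about 40% of dividing mutant cells with spindles despite the drug, so your key group may yield fewer scorable metaphases. Tyrosine cuts that fraction by about half.

Dissolve tyrosine in warm saline, cool it, and add serum, giving 1.7 mM tyrosine, 0.7% NaCl and 10% fetal bovine serum. Use 2 mL per dish from the start for both genotypes, each with and without glucose. After 2.5 hours, bring colchicine to 10 µM. Swell and fix the brains 90 minutes later.

Aim for 800 metaphases across at least eight brains per group, and express each brain's result as 100 × aberrations / metaphases.

Spend your spare brains on two checks. Stain some for tubulin, since the benefit is established for only one allele. Incubate other mutants in glucose without tyrosine to confirm that breakage is similar. Keep pyridoxal phosphate for rescue controls, because it improves arrest while also preventing the damage you are measuring.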